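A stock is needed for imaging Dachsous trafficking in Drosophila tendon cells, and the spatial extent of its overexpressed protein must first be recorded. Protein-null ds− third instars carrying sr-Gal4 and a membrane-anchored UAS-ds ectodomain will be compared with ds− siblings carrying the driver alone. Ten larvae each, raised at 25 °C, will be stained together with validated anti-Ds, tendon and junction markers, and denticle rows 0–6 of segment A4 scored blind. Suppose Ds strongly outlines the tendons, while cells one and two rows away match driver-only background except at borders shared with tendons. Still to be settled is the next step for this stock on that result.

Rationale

The decision turns on whether signal at shared borders indicates protein outside the tendons. Two apposed membranes cannot be separated by ordinary light microscopy, and Ds anchored in a tendon membrane is expected to collect where it binds Fat on the adjoining cell. Staining there is therefore predicted by tendon expression alone. Transfer into neighbours, or driver activity within them, should also label their interiors or their other borders, and these match background.

Slow spread deserves consideration because cadherin ectodomains can be cleaved, and a small leak might accumulate. However, sr-Gal4 is active from embryogenesis, and larval epidermal cells grow without dividing. By the third instar, the same neighbours have lain against expressing tendons for days, so the chosen stage gives accumulation a generous opportunity to show itself. A further imaging session at the same temperature is unlikely to produce a distribution that those days did not.

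Sensitivity is also adequate for the purpose. The protein-null background removes endogenous Ds that could conceal a faint halo, siblings stained alongside define nonspecific signal, and the bright tendons show that the antibody reaches the epithelium and recognises the construct. Tendon and junction markers assign each border to its cells, while blind scoring of ten larvae per genotype guards against selective reading. Traces below detection remain possible, but they would contribute little to images dominated by strongly labelled tendons.

Neighbouring cells might still respond to the construct by redistributing Fat or changing denticle polarity, even beyond the first row. Such effects can be relayed through cell contacts without Ds itself moving. They would matter in a study of signalling range, but they do not alter the record required here, which concerns where the overexpressed protein lies.

On this result, the anchored ectodomain can be recorded with good confidence as confined to tendon cells and their contact borders, within the detection limit, in third-instar A4 at 25 °C. The stock should be kept and taken directly into the trafficking imaging.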